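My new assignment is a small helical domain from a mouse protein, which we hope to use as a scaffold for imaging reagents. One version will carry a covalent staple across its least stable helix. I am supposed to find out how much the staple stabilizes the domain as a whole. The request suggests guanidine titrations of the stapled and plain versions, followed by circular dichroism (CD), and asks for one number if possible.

The staple's position matters to me, since it targets a labile helix and my readout would be helicity. In insulin glargine, anchoring such a helix with a diselenide gives a two-state CD gain worth about fivefold in exchange, but the best-protected core amide hardly responds. That is established for one modification of one protein. I can't assume it for this domain, but it gives me reason to measure the core too.

I can imagine either method misleading me. CD might count a separately melting helix as global stabilization, or exchange might proceed through partial openings and overlook a true gain. I shouldn't simply substitute one for the other.

First, I need a buffer, pH and temperature that suit both techniques and keep both versions as monomeric as possible. I'll settle those before titrating anything.

Second, I'll fit the CD curves and subtract the plain domain's unfolding free energy from the stapled one's. The predicted slowing is exp(ΔΔG/RT).

Third, I'll transfer each version into D2O buffer, take NMR spectra over time, and fit decays for the same highly protected amides. Plain rate divided by stapled rate gives the observed slowing, and RT times its natural logarithm gives my second estimate.

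If prediction and observation match within error, I'll submit the CD number. If the slowing is much weaker, I'll know that they disagree, though not why.

Should the group still require one number, I'll repeat exchange in increasing guanidine, reaching the foot of the transition. I'll watch for dimers and confirm EX2 behavior, so that the rates report opening equilibria. A ratio that grows toward the prediction would favor CD. Only a ratio that stays around one even as unfolding begins would make me favor exchange.

I'll request NMR time today and report both estimates for as long as they disagree.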